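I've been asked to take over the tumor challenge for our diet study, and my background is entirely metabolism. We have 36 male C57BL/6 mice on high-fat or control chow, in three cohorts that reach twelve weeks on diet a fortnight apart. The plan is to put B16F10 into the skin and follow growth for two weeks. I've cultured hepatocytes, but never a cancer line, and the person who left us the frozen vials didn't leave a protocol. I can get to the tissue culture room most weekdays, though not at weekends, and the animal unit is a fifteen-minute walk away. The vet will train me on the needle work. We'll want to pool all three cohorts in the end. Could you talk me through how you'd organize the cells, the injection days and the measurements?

I'd freeze one batch of cells and thaw a fresh vial on an identical schedule for each cohort, with both diets represented every time so you can pool them.

- Start a month ahead. Grow the cells in DMEM with 10% FBS, test for mycoplasma and any pathogens your unit requires, and freeze ten vials in 10% DMSO.
- Thaw on a Monday, split at 50 to 60% confluence around Wednesday, again Friday at about 1:20 and again Monday, and inject Wednesday. Rehearse this once to keep every passage below 80%, especially over weekends, since B16 overgrows quickly.
- Look for a gray to white pellet at each spin. Crowded cells turn black and dendritic and can form tumors poorly despite good viability, so thaw afresh if that happens. Color varies with stock and medium, so compare with your own sparse cultures.
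- Wash twice and resuspend in cold PBS at 95% viability or better. A usual dose is 1 to 2 x 10^5 cells, in 50 µl intradermally or 100 µl subcutaneously. Confirm which route is intended, as intradermal tumors ulcerate sooner.
- Prepare double the volume, carry it on ice and finish within an hour. Shave the day before, remix before loading each syringe, and alternate diets.
- Have one person measure Monday, Wednesday and Friday, then daily near your limits, calculating volume as length x width squared / 2. Agree size and ulceration endpoints and weekend cover beforehand.

Analyze log volumes with a mixed model including diet, time, their interaction and cohort, accounting for mouse and cage. Fat hides small tumors from calipers, so weigh the excised tumors too.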